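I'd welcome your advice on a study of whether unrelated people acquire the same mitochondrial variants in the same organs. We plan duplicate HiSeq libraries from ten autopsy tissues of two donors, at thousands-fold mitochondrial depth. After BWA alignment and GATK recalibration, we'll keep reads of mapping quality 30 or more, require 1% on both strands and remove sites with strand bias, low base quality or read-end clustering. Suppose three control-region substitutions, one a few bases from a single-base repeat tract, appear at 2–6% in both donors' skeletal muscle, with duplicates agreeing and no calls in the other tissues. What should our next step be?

Let's ask what else could put the same three changes into two people's muscle and nowhere else.

We might first suspect the repeat tract, since slippage and misalignment can create false substitutions nearby, and duplicate libraries would repeat the error. But that sequence is present in all ten tissues, so we would expect similar error fractions in all of them. At, say, 5,000-fold depth, 2–6% is 100–300 reads, easily seen elsewhere. We have also filtered the usual strand and read-end signatures, and the tract cannot explain the other two sites.

Next we can consider nuclear copies of mitochondrial sequence. Their share of reads is greatest where mitochondrial copy number is lowest. Muscle is rich in mitochondrial DNA, so this artefact predicts the opposite tissue pattern.

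What about contamination, which duplicates from one extract would share? We would need a few percent of foreign mitochondrial DNA in both muscle samples specifically. An unrelated person's DNA would usually bring many other haplotype differences across the genome at a similar fraction. Three control-region changes alone fit that poorly, and we can confirm it from the existing reads.

So we should treat these as real, recurrent, muscle-associated heteroplasmies, including the one near the repeat. Our next step is to test those three sites in more unrelated donors across a range of ages, using targeted deep sequencing or digital PCR on muscle and a few comparison tissues. Including fresh extracts from the original donors gives us independent confirmation in the same run. We should also look at allele counts below 1% in the other tissues, since no call does not mean zero. Two donors show that the pattern can recur, while the larger series will tell us how common it is and whether it accumulates with age, as acquisition during life would predict.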